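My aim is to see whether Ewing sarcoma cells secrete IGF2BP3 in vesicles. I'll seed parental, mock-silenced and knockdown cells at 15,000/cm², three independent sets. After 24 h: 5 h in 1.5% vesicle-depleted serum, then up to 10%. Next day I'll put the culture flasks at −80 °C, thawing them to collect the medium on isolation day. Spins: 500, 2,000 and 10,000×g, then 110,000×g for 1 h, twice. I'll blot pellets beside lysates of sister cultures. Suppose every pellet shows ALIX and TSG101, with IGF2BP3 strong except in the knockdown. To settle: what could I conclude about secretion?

The step to look at is what goes into the freezer. As written, you freeze the flasks with the medium still on the cells. Freezing and thawing without cryoprotectant is a lysis method, so much of the monolayer will empty into the medium before your first spin.

Would the spins remove that material? They will clear nuclei, large fragments and most mitochondria, but small resealed membranes, vesicles released from broken endosomes, ribosomes and ribonucleoprotein complexes largely stay in suspension at 10,000×g and pellet at 110,000×g. IGF2BP3 is a cytoplasmic RNA-binding protein that sits in just such complexes, and the second ultracentrifugation will pellet them again. As a rough estimate, a day's vesicles carry a percent or less of the cells' protein, so lysis of a few percent of cells could rival true secretion. Here you would rupture most of them.

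Your controls wouldn't reveal this. ALIX and TSG101 are also intracellular proteins associated with endosomal membranes, so debris will carry both. The weak band in knockdown pellets supports antibody specificity, but cells containing less IGF2BP3 release less whether they secrete it or burst. The sister lysates simply confirm expression and knockdown.

You therefore couldn't conclude anything about secretion, because this pattern is expected even if living cells export no IGF2BP3. Instead, take the medium off live cultures, check their viability, and run at least the 500 and 2,000×g spins, preferably also the 10,000×g spin, before freezing only the supernatant. Any flasks already frozen will need repeating. Blot the new pellets for calnexin or GM130 to assess debris. To show that IGF2BP3 is inside vesicles, check that it floats with ALIX and TSG101 in a density gradient and resists protease unless detergent is added.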